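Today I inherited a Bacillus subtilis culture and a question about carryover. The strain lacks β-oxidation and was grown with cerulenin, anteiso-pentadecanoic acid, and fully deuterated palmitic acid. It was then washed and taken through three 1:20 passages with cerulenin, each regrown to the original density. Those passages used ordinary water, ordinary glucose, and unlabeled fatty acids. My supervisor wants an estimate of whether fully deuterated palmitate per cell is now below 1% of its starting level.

A hasty dilution estimate would understate the residue if the cells could still make the chain being counted. That is the worry with native fatty acids under cerulenin, whose clearance needs GC/MS at each passage. Here, though, I am counting fully deuterated palmitate, which cells cannot make from unlabeled ingredients, however leaky the block. It can only be carried over, so ordinary dilution applies. Three passages leave about 20^(-3), or roughly 0.01%, of the starting level. I will report that estimate, which is comfortably below 1%.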